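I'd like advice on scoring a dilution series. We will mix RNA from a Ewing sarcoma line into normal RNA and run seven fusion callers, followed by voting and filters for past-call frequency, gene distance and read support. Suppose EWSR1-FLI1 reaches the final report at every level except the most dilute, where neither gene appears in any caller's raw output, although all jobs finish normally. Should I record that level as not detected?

Yes. When a confirmed fusion goes missing, it is reasonable to think of the filters. A table of past calls can make a real fusion look like a recurrent artifact and delete it despite agreement among callers, and read thresholds can remove real drivers too. That is why known pathogenic pairs are exempted when two callers support them.

Those losses require a call to exist in the first place. In your scenario, the raw outputs contain none. The filters never saw the fusion, an exemption would have nothing to rescue, and there is no single-caller hit to review. Very dilute fusions are sometimes simply missed.

Score each level as you intended, and save the raw outputs with the results to show where the signal ran out. This miss gives you no reason to rebuild the frequency table or loosen a filter. Record the last level as a detection failure, and report the level above it as the lowest detected in this series.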